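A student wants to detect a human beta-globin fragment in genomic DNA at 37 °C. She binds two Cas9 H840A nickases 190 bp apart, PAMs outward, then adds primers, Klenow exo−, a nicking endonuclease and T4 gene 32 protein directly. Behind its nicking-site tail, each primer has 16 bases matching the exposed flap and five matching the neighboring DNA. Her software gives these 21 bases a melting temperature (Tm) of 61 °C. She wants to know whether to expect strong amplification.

**1. Does 61 °C describe the pairing needed for exponential growth?**

It does not. Cas9 appears to stay bound and halt the polymerase coming from the other site. Each first-round strand therefore lacks the opposite flap sequence, and the second primer can pair with it through just five bases. Gene 32 protein weakens that contact further, so she should expect linear copying at best.

**2. How should she change the primers?**

She should lengthen each 3′ end into the DNA between the sites until the portion beyond the protospacer, entered alone into a nearest-neighbor calculator, exceeds 50 °C. That usually takes 15–25 bases. The flap-binding portion can stay, because anything around 40–56 °C serves there.

**3. How can she check the new design?**

She should draw both first-round strands, ending each at the near edge of the opposite protospacer, and score only the bases that the other primer can still pair with. The blockage is inferred and the cutoff is empirical, so different enzymes or temperatures call for trying several overhang lengths.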